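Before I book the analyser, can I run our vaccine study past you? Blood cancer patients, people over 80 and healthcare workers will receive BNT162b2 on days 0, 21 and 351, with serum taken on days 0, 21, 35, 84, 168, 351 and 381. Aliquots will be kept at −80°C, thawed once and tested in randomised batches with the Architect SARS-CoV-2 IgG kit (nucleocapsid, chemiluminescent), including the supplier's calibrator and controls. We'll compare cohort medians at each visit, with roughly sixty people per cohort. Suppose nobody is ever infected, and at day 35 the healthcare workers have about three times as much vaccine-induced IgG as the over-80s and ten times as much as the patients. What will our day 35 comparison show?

It will show all three cohorts as negative, with medians near the assay background and no sign of the threefold or tenfold differences. I'd hold off on booking, because that kit detects antibodies to the wrong antigen for your question.

BNT162b2 encodes only the spike protein, so the IgG it induces is directed against spike. The Architect kit you've named captures antibodies against nucleocapsid, which people make after infection. If nobody is ever infected, a healthcare worker with an excellent vaccine response and a patient with none will look essentially the same. You might see an occasional false positive or small differences in background between cohorts, but those wouldn't measure the vaccine response. The same applies at every other visit, including day 381 after the third dose.

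Would the controls warn you? They wouldn't, because the supplier's positive control reacts with nucleocapsid, so the runs would pass normally. Sixty people per cohort, randomised batches and a single thaw are all sensible, but they can't recover a signal the assay doesn't detect.

What you need is a quantitative anti-spike or anti-receptor-binding-domain IgG assay. Abbott's SARS-CoV-2 IgG II Quant runs on the same analyser, so the rest of your plan can stay as it is. Dilute any samples that exceed its range, and report the results in BAU/mL. With that assay, I'd expect the day 35 median in healthcare workers to be roughly three times that of the over-80s and ten times that of the patients.

I'd keep the nucleocapsid test as a companion, since in the real study it will help you flag people infected along the way. Just order the spike kit before you thaw any aliquots.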